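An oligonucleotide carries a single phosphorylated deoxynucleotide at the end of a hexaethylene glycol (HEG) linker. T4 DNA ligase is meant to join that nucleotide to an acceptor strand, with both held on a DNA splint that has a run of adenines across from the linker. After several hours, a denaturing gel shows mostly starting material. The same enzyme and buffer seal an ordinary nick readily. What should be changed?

The likely cause is the adenine run. Unpaired splint bases must either fit within the linker's reach or loop out. HEG typically spans about 19 Å, the length of two stacked bases. Six stacked adenines span about 29 Å and appear to hold the junction too far away, whereas thymidines can bulge aside. This explanation rests on yields and geometry rather than structures.

Reorder the splint with two unpaired thymidines. If the spacer must be as long as six bases, use thymidines and incubate for about 20 hours. Expect tens of times less product from adenines at that length, which waiting will not make up. Do not delete the spacer, since that also ligates poorly.

Retest at 20°C with 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and at most 33 µM ATP. If adenylate accumulates about one nucleotide above the substrate, lower the ATP, check pairing or incubate longer. Calibrate each tethered base separately, because dA and dT can lag well behind dC and dG.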